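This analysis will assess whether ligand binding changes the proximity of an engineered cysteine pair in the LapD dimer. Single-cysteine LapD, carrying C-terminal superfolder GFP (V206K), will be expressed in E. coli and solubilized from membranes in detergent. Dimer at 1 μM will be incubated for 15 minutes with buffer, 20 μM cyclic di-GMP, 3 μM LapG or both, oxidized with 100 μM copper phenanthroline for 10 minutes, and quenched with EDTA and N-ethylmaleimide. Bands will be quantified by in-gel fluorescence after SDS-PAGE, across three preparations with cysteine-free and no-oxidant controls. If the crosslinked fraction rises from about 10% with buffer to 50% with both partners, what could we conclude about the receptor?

Copper phenanthroline promotes disulfide formation when two cysteines meet, with their beta carbons within roughly 4 to 5 Å. Each LapD subunit carries one cysteine, so a dimer band on a nonreducing gel reports contact between the same position in two subunits. EDTA and N-ethylmaleimide stop further oxidation, and superfolder GFP stays fluorescent in unboiled samples, so that band's share of the lane signal gives the crosslinked fraction.

The tag could mislead us if it drove or prevented subunit association. However, even ordinary GFP dimerizes only weakly, with a dissociation constant of roughly 100 μM, and V206K disrupts that interface, making association negligible at our 2 μM tag concentration. The tag is also identical in all four conditions and has no reason to respond to either partner, while a strong ligand response argues that the receptor remains assembled and competent. It is not a credible explanation for a fivefold change.

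A reproducible rise from about 10% to 50% will therefore be read as evidence that cyclic di-GMP and LapG together shift solubilized LapD toward a conformation in which the engineered cysteines meet more readily. The band should be absent from cysteine-free protein and weak or absent without oxidant, confirming that it is the intended disulfide.

The single-partner samples will show how that state is reached. If both stay near 10%, the change requires both partners. If one approaches 50%, that partner is sufficient, and intermediate values would indicate that each contributes. Because yield over ten minutes reflects orientation, mobility and thiol reactivity as well as separation, we will report a ligand-dependent conformational change consistent with closer approach at this site, without converting it into a distance or a percentage of active receptors.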